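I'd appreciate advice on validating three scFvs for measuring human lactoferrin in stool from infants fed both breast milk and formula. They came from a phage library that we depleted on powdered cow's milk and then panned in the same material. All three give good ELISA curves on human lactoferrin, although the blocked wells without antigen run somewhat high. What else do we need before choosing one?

Most people would run BSA and trust the depletion to cover milk proteins. That could pass a clone that binds bovine lactoferrin as tightly as human lactoferrin. Cow's milk contains this homologue, depletion can leave its binders behind, and your background makes checking more urgent.

Buy purified bovine lactoferrin and measure each scFv's affinity for both proteins using matching concentrations, orientation and fitting. Divide the bovine Kd by the human Kd. Favour large ratios and reject those near one. Keep BSA only as a check for stickiness.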